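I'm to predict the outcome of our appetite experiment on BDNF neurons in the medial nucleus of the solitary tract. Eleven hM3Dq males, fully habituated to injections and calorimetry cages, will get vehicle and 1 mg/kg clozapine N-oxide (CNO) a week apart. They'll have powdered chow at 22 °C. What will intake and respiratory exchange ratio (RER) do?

Handling stress could reduce eating, but these mice are habituated and get injected on both occasions.

I'm less comfortable having just one point on the dose-response curve. Neurons that adjust a single function under light stimulation may damp the entire organism under heavy stimulation, and the two outcomes can look alike on a short list of measurements.

I expect both of ours to plunge. Part of that would reflect a cooler mouse running on less energy, so calling it all appetite and fuel choice would exaggerate each.

Common as it is, 1 mg/kg probably takes these mice into something resembling torpor. I'll ask to add 0.03, 0.1 and 0.3 mg/kg, with thermal images before dosing and 2 and 24 hours afterwards, and expenditure plotted by the hour. Near 0.03 mg/kg I should see reduced intake and a shallower RER fall, with temperature and expenditure unchanged. If so, that is the dose on which we'll base our claims.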